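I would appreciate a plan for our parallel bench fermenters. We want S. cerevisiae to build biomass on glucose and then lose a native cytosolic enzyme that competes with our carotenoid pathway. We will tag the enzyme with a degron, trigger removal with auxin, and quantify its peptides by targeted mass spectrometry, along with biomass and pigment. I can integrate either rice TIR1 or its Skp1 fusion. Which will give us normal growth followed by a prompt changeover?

Give your first run to comparing them, because neither receptor can be assumed to deliver both. The fusion's design suggests faster degradation, yet cytosolic GFP with a C-terminal degron takes about three hours to deplete with it and about two with plain TIR1. In exchange, the fusion preserves that reporter before induction, while plain TIR1 lowers it by about 30%. This ranking isn't established for native enzymes.

1. Tag the enzyme with AID*, capped on its outer end with Cup1. Make versions with no receptor, TIR1 and Skp1-TIR1, expressing the receptors from the ACS2 promoter. Use the untagged producer as your fourth strain.
2. Run all four under matching conditions. Choose peptides from the enzyme itself so that you can measure every strain, and normalise to total protein.
3. Before auxin, record enzyme, growth and pigment. Tag loss is 1 − (receptor-free level/untagged level). Leak is 1 − (receptor strain level/receptor-free level).
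4. Add 1 mM NAA to every vessel, controls included, in early log phase. Sample over the following hours until the enzyme levels off. If production will use a later induction, check depletion at that stage too.

Pay most attention to step 3. Even with the fusion, tagged native enzymes in production strains give altered phenotypes without auxin. Their abundance can be more than a third below normal, although little evidence supports that figure. Whether the tag or residual leak is responsible remains unresolved, and your controls will separate the two for your enzyme.

If the receptor-free tagged strain is already abnormal, try another tag or terminus before choosing a receptor. If it is healthy and plain TIR1 barely lowers the enzyme, scale up with plain TIR1. If that receptor's leak costs more growth than you can accept, scale up with the fusion, provided it holds the enzyme at its starting level and removes it soon enough for your production phase.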